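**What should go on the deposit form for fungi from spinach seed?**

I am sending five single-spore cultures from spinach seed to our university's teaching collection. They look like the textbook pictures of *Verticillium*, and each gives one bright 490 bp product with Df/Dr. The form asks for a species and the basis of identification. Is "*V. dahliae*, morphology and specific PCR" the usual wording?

**Best answer:** For now, write "presumptive *V. dahliae*; *G. nigrescens* not excluded". *Gibellulopsis nigrescens* looks much the same under the microscope and can readily yield that product, so your two observations could agree and both mislead you. The primers have also amplified *V. isaacii* and *V. longisporum* A1/D1.

To earn the full name, amplify and sequence ITS from all five with ITS1/ITS4. Align the reads with authenticated references for the ten *Verticillium* species and *G. nigrescens*, trim to equal length, and make a bootstrapped tree rooted on *Gibellulopsis*. Avoid copying the top database hit, because real *V. dahliae* often matches records labelled *V. longisporum*.

Next, run A1f/A1r, since one lineage of *V. longisporum* carries *V. dahliae*-type ITS. Deposit a culture as *V. dahliae* if it falls among those references and lacks the 310 bp A1 band while the positive control shows it.

Evidence on how often Df/Dr cross-reacts is thin, and conditions may matter. You can check yours by including known *G. nigrescens* DNA.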